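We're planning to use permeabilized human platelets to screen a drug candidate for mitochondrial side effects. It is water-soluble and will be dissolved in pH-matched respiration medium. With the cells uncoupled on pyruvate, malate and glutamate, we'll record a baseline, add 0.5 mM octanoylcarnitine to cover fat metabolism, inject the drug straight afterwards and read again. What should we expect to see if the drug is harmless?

Solvent toxicity is what most people would ask about, but a drug dissolved in the assay medium brings no extra solvent. What catches my eye is that two things enter between your baseline and your result. When one addition is regarded as mere background, whatever it does gets attributed to the one being tested, and supplying more fuel is easily assumed to have no downside.

Your background addition is octanoylcarnitine, and at 0.5 mM it can itself lower uncoupled platelet respiration on NADH-linked substrates. Expect a downward step even with a harmless drug. I can't give you a size or a mechanism, as the evidence is thin, but you could end up rejecting a good compound as an inhibitor of electron transfer or fat oxidation.

Test electron transfer capacity with octanoylcarnitine left out, comparing drug with medium alone at optimal uncoupler. Your present substrates cover the NADH pathway, and adding succinate gives the combined capacity. Titrate the uncoupler again if succinate goes in afterwards.

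Test fat metabolism in parallel, coupled chambers, again with and without drug. Record flux on ADP and 0.1 mM malate, add octanoylcarnitine and then cytochrome c, and subtract the low-malate flux. Compare that difference between treatments to see whether the drug affects respiration on fatty acid.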